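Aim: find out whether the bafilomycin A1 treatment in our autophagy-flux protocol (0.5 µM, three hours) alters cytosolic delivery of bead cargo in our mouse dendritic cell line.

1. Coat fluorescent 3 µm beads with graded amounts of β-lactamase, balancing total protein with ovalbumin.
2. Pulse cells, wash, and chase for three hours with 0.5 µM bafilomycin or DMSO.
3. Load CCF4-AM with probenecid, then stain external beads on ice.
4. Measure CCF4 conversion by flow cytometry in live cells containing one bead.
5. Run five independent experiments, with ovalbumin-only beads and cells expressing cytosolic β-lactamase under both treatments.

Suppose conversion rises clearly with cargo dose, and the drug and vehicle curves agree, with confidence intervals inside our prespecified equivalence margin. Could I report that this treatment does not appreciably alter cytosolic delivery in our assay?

We can ride along with a β-lactamase molecule on its bead. It is swallowed during the pulse, then spends three hours in a maturing phagosome, where it may be degraded, stay put or escape into the cytosol. Bafilomycin at 0.5 µM should inhibit the proton pump early in that period. Some enzyme could escape before the drug arrives, but the bead remains a source during the chase, and the exposure matches the three-hour treatment we are asking about.

Then the cell waits while CCF4 loads. Could it recover and erase a difference? Bafilomycin binds tightly and its effects reverse slowly, so rapid recovery is unlikely, and enzyme already delivered remains available to cleave the dye. Both arms receive probenecid, and staining on ice largely halts further trafficking. The drug might alter dye loading, retention or cleavage, but the ovalbumin-only beads and cells expressing cytosolic enzyme check the negative and positive readouts under both treatments.

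The most serious threat to a null result is a ceiling. A little enzyme, given time, can convert all the dye, making different deliveries look identical. Here, though, conversion rises clearly with cargo dose, so the assay can register changes in the amount arriving. Selecting live cells with one bead, with external beads identified, also keeps differences in uptake or death from hiding an effect.

We might still wonder whether a less acidic phagosome preserves more enzyme while exporting a smaller share. Those effects would have to cancel across the dose range, and even then the amount of active cargo reaching the cytosol would be unchanged. That would matter for a claim about the transport mechanism, but our claim concerns net delivery in this assay.

With a responsive readout and confidence intervals inside the prespecified margin, the risk of a misleading null looks low. I am fairly confident we can go ahead as planned and report that this treatment does not appreciably alter cytosolic delivery in our assay.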